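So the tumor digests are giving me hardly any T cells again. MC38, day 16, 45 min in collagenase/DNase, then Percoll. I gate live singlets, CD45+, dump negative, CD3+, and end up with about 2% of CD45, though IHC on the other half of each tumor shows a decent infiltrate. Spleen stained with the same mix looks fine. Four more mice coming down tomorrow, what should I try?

Check the dump gate in your existing files tonight. Plot CD3 against dump on all live CD45+ cells, with a generous scatter gate. Activated tumor T cells can express CD11c, CD11b, NK1.1 or Ly6C, so a dump that works on spleen can remove them. If they're there, drop the offending marker or use just CD19 and F4/80.

Next likeliest is the prep, since an undigested spleen doesn't control for epitope damage or Percoll losses. Tomorrow, digest half a spleen alongside the tumors and mash the other half. If CD3 dims with digestion, use a low-protease collagenase, such as collagenase D at 1 mg/ml, for 25 to 30 minutes. Add CD90.2, CD8 and Fc block, as CD3 can also be downregulated in tumors.

Split each tumor digest, running half through Percoll and simply straining the rest at 70 microns. Use counting beads to compare T cells per milligram, and abandon the gradient if it loses them. Keep the other layers until you've checked.

If neither test shows a loss, 2% may be real. Day 16 MC38 is heavily myeloid, so T cells can look plentiful on sections yet be a small share of CD45. Counting CD3 and CD45 on adjacent sections, including the core, would settle that.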